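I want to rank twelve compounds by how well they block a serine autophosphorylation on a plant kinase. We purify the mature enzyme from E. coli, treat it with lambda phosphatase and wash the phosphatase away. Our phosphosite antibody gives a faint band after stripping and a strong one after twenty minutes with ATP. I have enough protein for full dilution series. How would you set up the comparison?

A hasty verdict that you need a redesigned enzyme would mistake this for a folding-dependent reaction. That problem arises at DYRK1A Ser97, which the stripped, mature kinase essentially cannot rephosphorylate. There, the remedy is to express the activation-loop phosphomimetic Y319E or Y319D in E. coli at about 6 °C.

Your band returns with ATP, so keep your preparation. Preincubate it with each dilution, add ATP and stop while the signal is still rising. Calculate (compound − no ATP)/(vehicle − no ATP), fit four-parameter logistic curves and rank by IC50.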